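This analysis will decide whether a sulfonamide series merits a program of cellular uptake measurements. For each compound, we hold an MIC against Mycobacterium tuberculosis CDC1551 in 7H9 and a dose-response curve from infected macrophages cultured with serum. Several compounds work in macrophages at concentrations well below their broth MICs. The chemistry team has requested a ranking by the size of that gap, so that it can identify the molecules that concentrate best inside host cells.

The ranking will wait for MICs measured with vitamin B12, because the gap could arise without any drug accumulation. CDC1551 is defective in the B12-dependent methionine synthase MetH. In 7H9, which lacks B12, it recycles methylfolate through MetE. Host cells appear to supply B12, which represses MetE, trapping folate and potentially lowering sulfonamide MICs by one or two orders of magnitude.

1. We will confirm the metH truncation in our stock and include MetH-intact H37Rv, plus a matched complemented control if available.

2. The medium will contain 4.7 g/L 7H9, 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. Sulfamethoxazole will serve to verify that the effect appears in this base.

3. Each strain will be tested unsupplemented, with B12, and with B12 plus 1 mM L-methionine. Light-protected cyanocobalamin will start at 1 µM and be titrated until the MIC stops changing.

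4. Wells will receive about 10,000 washed cells and twofold drug dilutions, initially spanning 0.03–64 µg/mL. We will read viability with MTT after seven days at 37°C.

5. Any condition whose drug-free wells fail to grow will be excluded, because B12 itself can cause methionine starvation.

6. We will calculate the MIC without B12 divided by the MIC with B12. A large ratio restricted to CDC1551, with sensitization persisting in methionine, will support folate trapping.

7. We will count colonies of both strains from treated and untreated macrophages at 0 and 72 hours, retaining 10% fetal bovine serum.

Compounds will be ranked on the gap remaining against the B12-supplemented MIC, with priority for those also active against intracellular H37Rv. A gap that closes with B12 provides no evidence of accumulation, and one that remains still needs direct uptake measurement. The trap is inferred in tuberculosis from few strain backgrounds, so we will draw no clinical conclusions.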